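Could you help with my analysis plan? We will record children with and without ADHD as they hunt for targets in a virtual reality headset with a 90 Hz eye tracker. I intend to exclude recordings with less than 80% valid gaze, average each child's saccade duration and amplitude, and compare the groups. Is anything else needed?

Yes. Compare the groups' percentages of invalid samples in each task. If they differ, report both `outcome ~ group` and `outcome ~ group + percent_invalid`, with confidence intervals, even if ADHD causes the loss. A significant saccade difference can become inconclusive after adjustment, even when everyone passes exclusion and most lose about 1% or less. Nobody has tested which fit is more accurate, so present the second as a sensitivity analysis. If the effect barely moves, say it survives. If it shrinks substantially or becomes inconclusive, report it as entangled with tracking quality, without declaring it an artifact.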